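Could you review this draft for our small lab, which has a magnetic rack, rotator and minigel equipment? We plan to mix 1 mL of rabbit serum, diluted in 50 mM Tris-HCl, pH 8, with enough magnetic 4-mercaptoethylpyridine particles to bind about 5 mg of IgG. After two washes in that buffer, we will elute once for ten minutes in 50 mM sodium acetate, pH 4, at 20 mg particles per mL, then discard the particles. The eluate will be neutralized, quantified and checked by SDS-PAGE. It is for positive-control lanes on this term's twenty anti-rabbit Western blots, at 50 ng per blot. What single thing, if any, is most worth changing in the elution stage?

Your elution only has to supply twenty blots at 50 ng each, which is 1 µg of IgG in total. A millilitre of rabbit serum typically contains enough IgG to approach your 5 mg binding capacity. Even if you recovered just 1% of that capacity, you would have 50 µg, or fifty times the term's requirement.

The most obvious concern is that a single ten-minute elution leaves antibody on the discarded particles. At pH 4, the pyridine ligand becomes substantially protonated and repels the positively charged IgG, so the buffer is suitable. Some IgG may remain bound at 20 mg particles per mL, particularly if residual Tris and the ligand itself nudge the pH upward. A second elution, larger volume or lower pH might improve recovery, but would only add to your surplus.

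Acid damage is also unlikely to matter. Ten minutes at pH 4 is mild for rabbit IgG, you neutralize afterward, and the protein will be denatured for the gel anyway. It needs only to be recognized by the anti-rabbit secondary. Some albumin and other serum proteins may co-elute and make the total protein measurement overstate the IgG, but a qualitative positive control tolerates that, and your planned SDS-PAGE will reveal gross contamination or failed recovery.

None of these poses an appreciable risk to your control lanes, so I would leave the elution unchanged and go ahead.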